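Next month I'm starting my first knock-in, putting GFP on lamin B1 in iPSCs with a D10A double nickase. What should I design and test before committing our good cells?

Design an N-terminal fusion, because lamin B1's C-terminal CaaX motif is farnesylated and processed. Look first at the Allen Institute's mEGFP-LMNB1 donor and iPSC line, which could save you considerable work.

I'd prepare these:

- Sequence the region around the start codon in your own line, since variants can spoil guides or homology arms.
- Design two or three PAM-out pairs with nicks about 40 to 70 bp apart, flanking the insertion site.
- Build a donor with monomeric GFP, a short flexible linker and 800 to 1,000 bp arms, ensuring that integration disrupts guide recognition.
- Optimise PCRs for both junctions, each with one primer outside the arm, plus the untagged allele and donor backbone.

Compare pairs with donor in HEK293T cells, looking for nuclear rim fluorescence against a donor-only control. Then rehearse on spare iPSCs, starting with about 800,000 cells, nickase ribonucleoproteins assembled separately for each guide, 2 µg endotoxin-free donor and ROCK inhibitor. Sort after seven to ten days, expecting a few percent positive at best. Practise single-cell recovery too, as clones are easily lost there. If no pair works, try high-fidelity Cas9 with the guide nearest the start codon.

Bank mycoplasma-free, karyotyped cells beforehand. Heterozygous clones usually suffice for imaging, but sequence the untagged allele for indels and recheck karyotype and pluripotency.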